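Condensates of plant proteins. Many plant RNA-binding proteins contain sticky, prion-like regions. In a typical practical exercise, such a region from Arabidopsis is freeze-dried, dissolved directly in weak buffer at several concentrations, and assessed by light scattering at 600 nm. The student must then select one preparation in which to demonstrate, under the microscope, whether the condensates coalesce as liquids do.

Neither the richest nor the cloudiest preparation is a safe choice. Abundant protein can arrest as minute, noncoalescing droplets that scatter weakly even far above saturation. Instead, locate the lowest concentration producing droplets, prepare successive doublings at equal pH, and compare them microscopically at equal ages. Select the one whose contacts most often end in coalescence, which may occur only over a small, modest range. This behavior is not established for plant domains generally. To test for it, dilute a concentrated preparation with its own buffer and look for larger droplets and rising turbidity.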